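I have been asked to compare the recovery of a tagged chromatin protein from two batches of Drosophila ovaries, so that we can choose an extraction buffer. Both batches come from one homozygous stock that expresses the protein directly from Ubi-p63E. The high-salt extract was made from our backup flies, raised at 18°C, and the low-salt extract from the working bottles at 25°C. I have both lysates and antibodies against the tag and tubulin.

A stronger high-salt band would not settle this, because those ovaries may have started with more protein. Ubi-p63E products can be more abundant at 18°C, the reverse of what GAL4/UAS taught me. That would affect our cool-reared polytene larvae too. The evidence covers only co-expressed MSL1 and MSL2 at 86Fb, so my protein needs its own check. I will lyse ovaries from both temperatures identically and compare tag/tubulin signals against a twofold dilution series, using independent rearings. To choose the buffer, I will split a single batch raised at one temperature.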